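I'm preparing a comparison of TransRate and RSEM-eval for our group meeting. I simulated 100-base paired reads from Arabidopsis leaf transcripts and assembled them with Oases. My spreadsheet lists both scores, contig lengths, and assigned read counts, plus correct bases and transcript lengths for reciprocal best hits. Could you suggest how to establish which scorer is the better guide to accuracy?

The standard analysis is one Spearman correlation per scorer, and its weakness is that it counts a reasonable penalty for redundancy as a grading mistake. When a longer contig captures a shorter one's reads, the shorter one scores terribly even if its sequence is right. Enough such rows can flip your conclusion.

Add an accuracy column, F = 2 × correct bases/(contig length + transcript length), and count contigs lacking hits separately. Graph each score against F. Next, tag rows with the minimum TransRate score or an impact score no greater than zero. Your read counts, plus contig-to-contig alignments, will show whether the accurate ones really lost out to containing contigs.

The essential step is to compare the correlations on the whole matched sheet and again on rows that neither tool tagged. Average tied ranks. For each difference, bootstrap whole rows to obtain an interval.

Put both comparisons on one slide, with sample sizes, tagging rules, and tags per tool. Showing only the trimmed version would hide selection on the scores. If they conflict, tell the group that the verdict depends on the tagged contigs.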